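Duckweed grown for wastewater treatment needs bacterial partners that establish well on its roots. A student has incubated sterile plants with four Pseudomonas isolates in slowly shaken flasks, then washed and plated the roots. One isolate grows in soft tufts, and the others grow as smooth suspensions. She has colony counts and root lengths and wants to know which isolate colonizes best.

Suppose a root carries N cells per millimeter, a fraction r survives washing, and each retained cell yields d colonies on average. The measured density is C = N × r × d.

Ranking C reliably ranks N only when r and d are similar across isolates. Thorough dispersal, checked microscopically, improves d but cannot restore discarded cells. Thick biofilm may mostly slough off, making r small, and further washing shrinks it again.

Therefore, use two gentle dips for every plant and photograph spare roots before and afterward. Pictures reveal unequal losses without giving r a value, so a second measurement is needed.

Because loose aggregates can seed other roots, measure that spread. For each isolate, pair at least six colonized, dipped plants individually with identifiable sterile plants in fresh medium. Shake gently for 48 hours, then dip, disperse and plate the newcomers' roots. Favor their ranking if it differs and shedding was heavy, remembering that they lose cells too.

The evidence comes from one Bacillus lineage, so the photographs are essential for duckweed isolates.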